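Uptake inhibitors are used to identify the route by which DNA enters cells. When only a few cells take it up, their inhibition can be swamped, probably because the drugs let DNA leak into the majority. A pooled measurement is a poor guide to a response that only some contributors make.

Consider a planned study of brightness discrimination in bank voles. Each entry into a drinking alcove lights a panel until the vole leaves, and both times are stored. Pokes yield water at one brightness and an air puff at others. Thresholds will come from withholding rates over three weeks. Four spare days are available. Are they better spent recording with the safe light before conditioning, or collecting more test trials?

These rates pool every entry, so entries indifferent to the stimulus would mute the response of the rest. Attempts to drink correspond to the cells with true uptake, and casual visits to the bystanders, although these would only shrink the effect without reversing it. In mice judging tones, brief visits that are probably casual add false alarms, reduce sensitivity (d′) and raise thresholds. Voles may do likewise, and extra trials would not remove that bias.

The days should go to the baseline, which shows visit durations unaffected by punishment. If a distinct peak of short, pokeless visits appears, a cutoff covering it is fixed before scoring and applied to every stimulus and response. Because some hurried exits during testing may be real avoidance, thresholds are reported both before and after exclusion.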